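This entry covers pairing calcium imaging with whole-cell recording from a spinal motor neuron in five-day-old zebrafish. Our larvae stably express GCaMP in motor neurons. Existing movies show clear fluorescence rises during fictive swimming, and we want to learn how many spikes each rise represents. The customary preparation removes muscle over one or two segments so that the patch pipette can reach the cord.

Muscle removal threatens labeling when a bath-applied AM dye must enter through peripheral motor axons. These neurons make their own indicator, so dissect as usual.

1. Anesthetize, pin and skin the larva, then paralyze it, because movement breaks seals.
2. Clear muscle over the chosen segments, because the pipette needs access. There is no dye uptake to protect or dye bath to label interneurons.
3. Wash out the anesthetic, because it suppresses spiking.
4. Patch a healthy fluorescent soma while imaging, so that spikes can be matched to each rise.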